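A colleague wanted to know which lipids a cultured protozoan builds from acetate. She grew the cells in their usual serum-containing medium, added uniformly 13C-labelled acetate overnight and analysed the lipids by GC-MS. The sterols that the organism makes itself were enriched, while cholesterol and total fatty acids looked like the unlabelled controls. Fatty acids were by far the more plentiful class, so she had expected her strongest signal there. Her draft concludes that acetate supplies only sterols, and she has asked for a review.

Data like these can arise even when both classes receive the same amount of acetate. Enrichment is a fraction, and serum can fill the fatty acid pool with unlabelled material. A pool ten times larger shows a tenth of the excess for the same input, which may vanish into the scatter around natural 13C. The abundance she counted on works against her.

She should estimate each pool's excess as incorporated tracer carbon divided by total pool carbon, taking the two figures from independent sources. If the estimate approaches control scatter, she should repeat the feeding with [1-14C]acetate, which has negligible natural background. After extraction and transesterification, she can separate fatty acid methyl esters from sterols by thin-layer chromatography and count each band. Band dpm divided by the medium's dpm per nmol of total acetate gives retained acetate, which she should normalise to time and cell number.

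Dilution remains an untested explanation, but those counts will show whether she missed synthesis. Meanwhile, her draft should describe fatty acid enrichment as below detection.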